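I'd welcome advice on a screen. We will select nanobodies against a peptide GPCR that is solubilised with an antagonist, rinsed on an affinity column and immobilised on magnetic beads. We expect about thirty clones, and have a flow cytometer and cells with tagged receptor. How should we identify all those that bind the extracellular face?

Notice that something gets stripped from your target along the way. Seemingly peripheral pieces can contribute to a binding surface, so assays without them miss real effects. Clipping the tips from sugar chains on an alpha-1-antitrypsin variant erases one sugar's boost to elastase binding, probably by removing contacts. Your removable piece is the antagonist, and a plain stain could lose genuine binders.

Despite the rinse, some clones may bind cells only with a specific ligand, often that one. Screen all thirty with vehicle, the identical antagonist, an agonist and two contrasting antagonists. Use 10 µM ligand, add an equal volume of nanobody to 250 nM, and keep ligand saturating through washes and acquisition. Gate on the tag, and discard nothing on the vehicle result alone.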